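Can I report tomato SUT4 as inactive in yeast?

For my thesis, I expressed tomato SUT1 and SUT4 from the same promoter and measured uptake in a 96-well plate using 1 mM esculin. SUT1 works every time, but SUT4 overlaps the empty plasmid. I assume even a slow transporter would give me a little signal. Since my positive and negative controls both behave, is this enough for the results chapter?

Best answer: Not yet, because you may get no detectable signal from a working SUT4. Low affinity leaves it mostly unoccupied at 1 mM, and background swallows the remaining uptake. Your high-affinity control cannot reveal that problem.

Rerun SUT4 and the empty plasmid with 8 mM esculin at pH 5. If they separate, look for partial inhibition by 20 mM sucrose, with little effect from glucose or sorbitol. Labs report mixed outcomes, so test several concentrations yourself. If they never separate, try radiolabelled sucrose before writing "inactive".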